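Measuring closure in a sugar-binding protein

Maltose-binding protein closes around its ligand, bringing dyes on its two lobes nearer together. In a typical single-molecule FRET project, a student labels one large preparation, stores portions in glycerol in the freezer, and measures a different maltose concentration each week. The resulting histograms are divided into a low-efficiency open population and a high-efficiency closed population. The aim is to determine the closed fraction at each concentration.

This schedule confounds concentration with the history of each tube. Freezing and thawing can unpredictably give dye-labeled EF-Tu a spurious population at efficiencies of 0.9–1, despite flash-freezing with glycerol. Whether maltose-binding protein does likewise must be tested.

First calculate the closed-state efficiency from E = 1/[1 + (R/R₀)⁶], where R is the dye separation and R₀ the Förster radius. A peak near 0.8 could merge with such an artifact. If a fraction f is artifactual, a true closed fraction p then appears as f + (1 − f)p.

Wherever possible, label shortly before measuring and keep the working sample unfrozen, cold and dark. Record fresh replicates without maltose, where extra high FRET is easiest to see, and with saturating maltose. Test every thawed backup without ligand, comparing the fraction of doubly labeled molecules above 0.9 with the fresh reference. Replace it if the excess is larger than the variation among fresh replicates. Deleting those bursts would also delete real closed molecules. Routine freezing becomes acceptable once thawed samples repeatedly match fresh ones.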